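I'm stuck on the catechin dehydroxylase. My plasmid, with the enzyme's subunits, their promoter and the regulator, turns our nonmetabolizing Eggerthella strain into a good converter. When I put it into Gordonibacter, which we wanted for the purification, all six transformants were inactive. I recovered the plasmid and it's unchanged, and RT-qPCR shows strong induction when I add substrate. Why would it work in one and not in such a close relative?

Your plasmid most likely lacks accessory genes that Eggerthella supplies. They probably handle cofactor insertion and electron transfer, and Gordonibacter's own machinery doesn't substitute. Induction only shows that transcription works.

Add the whole shared accessory set, with its promoters, from one end of your source strain's tandem dehydroxylase array. Induction data can miss these constitutively expressed genes. Keep even irrelevant-looking ones, since annotation predicts necessity poorly, and don't borrow another cluster's set.

Assay by LC-MS/MS using ring-opened catechin, the actual substrate, since G. urolithinfaciens can't open catechin itself.

If cells remain inactive, test anaerobic, unclarified lysates of both hosts with reduced methyl viologen. If Gordonibacter lysate works, the problem is electron delivery or substrate access, and you can purify. Otherwise, look for the subunits in soluble and membrane fractions by proteomics. Inactive protein suggests failed maturation, so check accessory transcription and add about 100 µM molybdate. Missing protein suggests an omitted accessory gene, degradation or poor translation, so recheck the insert's boundaries and try a Gordonibacter ribosome binding site.

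The quickest fallback is tagging and purifying from your working Eggerthella strain.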